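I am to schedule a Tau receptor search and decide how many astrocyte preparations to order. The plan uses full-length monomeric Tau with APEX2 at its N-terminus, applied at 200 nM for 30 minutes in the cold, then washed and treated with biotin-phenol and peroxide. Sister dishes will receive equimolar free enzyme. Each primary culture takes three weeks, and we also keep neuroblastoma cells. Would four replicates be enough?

The obvious worry is background biotinylation, but the free enzyme dishes already measure that. What bothers me more is that every replicate depends on a single modified version of the ligand. A bulky addition can cover a surface that a protein needs, however good the preparation looks, and repetition only reproduces the error.

I remember this from bacterial secretion assays. Some proteins enter host cells efficiently only when the reporter enzyme is on one particular end, possibly because it otherwise hides a signal, so a well-expressed fusion can score falsely negative.

My reporter weighs 27 kDa, and the contact I need is with the cell surface. If that contact is blocked, the wash removes the probe, nothing is enriched, and four concordant replicates persuade me that astrocytes have no receptor.

For Tau, the planned end is the bad one. N-terminal APEX2 eliminates detectable binding to neuroblastoma cells although the heparin-binding repeats are untouched, probably by covering a membrane-binding region. I have no reason to expect better of astrocytes.

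So I will first make the C-terminal fusion and compare both orientations with free enzyme on neuroblastoma cells, at 50, 200 and 800 nM for 30 minutes at 4 °C. I will wash cold, blot beside the inputs, and subtract the free enzyme signal. The C-terminal version should show net binding that climbs with dose. Only when it does will I fix the replicate number and order astrocytes.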